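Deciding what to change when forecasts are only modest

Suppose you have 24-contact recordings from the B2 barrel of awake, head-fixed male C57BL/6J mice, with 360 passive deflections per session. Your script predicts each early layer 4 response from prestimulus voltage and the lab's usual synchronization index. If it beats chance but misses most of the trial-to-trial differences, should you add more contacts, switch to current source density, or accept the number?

**Likely cause.** Look at how the index is defined. If it is 1–5 Hz power divided by 1–50 Hz power, it uses a band carried over from anesthetized recordings, which understates predictability in awake mouse barrel cortex. Selecting the numerator band for each recording raises held-out variance explained by about half. Extra contacts add nothing once that is done, and current source density predicts worse than the field potential.

**Remedy.** Rebuild the predictor for each session from one contact near layer 4.

1. Put 108 trials aside for testing, leaving 252 for all fitting and selection. Remove any filter that carries the evoked response backward in time.
2. Define the target as the first 25 ms of the layer 4 response, with onset voltage subtracted. Reduce it to two principal components and sort each component's weights into five equally populated bins.
3. Calculate activation in millivolts. Average the last 10 ms before the stimulus and subtract the average from −1000 to −200 ms.
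4. Replace the fixed index with a set of candidates from the 2-s prestimulus spectrum. Keep 1–50 Hz as the denominator, start the numerator at 1 Hz, and vary its upper edge from 5 to 40 Hz. This is the change that matters most.
5. With activation and one candidate at a time, predict each component's bin mean. Use a Gaussian-kernel support vector machine with scale 3 and box constraint 1.
6. Keep the candidate that performs best in five-fold cross-validation on the training trials.
7. Measure its variance explained on the 108 test trials, and run shuffled labels as the chance control.

**What to expect.** The winning band is usually around 1–27 Hz, and an upper edge of 40 Hz sometimes occurs. Most variability remains unexplained after tuning, so that alone does not indicate a fault. Stay with the single contact, and replace each session's old number with the tuned model's test score.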